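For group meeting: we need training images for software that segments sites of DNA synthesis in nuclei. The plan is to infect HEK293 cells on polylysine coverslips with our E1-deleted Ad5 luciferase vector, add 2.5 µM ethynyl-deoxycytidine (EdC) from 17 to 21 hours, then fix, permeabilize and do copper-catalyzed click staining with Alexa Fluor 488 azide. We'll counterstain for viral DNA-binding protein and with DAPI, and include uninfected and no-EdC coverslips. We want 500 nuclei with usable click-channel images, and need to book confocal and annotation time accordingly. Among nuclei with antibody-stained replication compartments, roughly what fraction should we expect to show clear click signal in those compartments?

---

Will the vector replicate at all? Yes, HEK293 cells supply E1. I expect active replication compartments at 17 to 21 hours. Viral DNA in those compartments should also be accessible to a small azide dye. That tempts me to predict that most will label.

But what has to happen before EdC reaches DNA? The cell must turn it into a usable triphosphate. In human cells, EdC largely gets there by deamination and ends up incorporated as EdU. Good labeling in lines such as HeLa or A549 goes with active cytidine deaminase. Does that carry over to HEK293? Probably not, because these cells express very little of that enzyme.

Could something else compensate? Adenovirus encodes no nucleoside kinase or cytidine deaminase of its own. Cellular deoxycytidine kinase followed by dCMP deaminase offers another route. That could give some signal, so I can't predict a complete blank. Still, I would not rely on it at 2.5 µM for four hours. Compartments could stain brightly for DNA-binding protein and make DNA while staying dark in the click channel.

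Would your controls reveal this? The no-EdC coverslip only measures background. The uninfected one is more telling. Dim or absent S phase labeling there would fit poor EdC activation, although failed click chemistry would look the same. EdU separates those explanations, because it enters through thymidine kinase and needs no deamination.

With the plan as written, I expect few antibody-positive nuclei to show clear compartment signal. My rough guess is under one in ten, possibly almost none. I am moderately confident about the shortfall and less sure of its size. I would switch to EdU and first run one small pilot beside EdC, with the same pulse and click mix. Book the confocal and annotation time for 500 nuclei from the usable EdU fraction you count there.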